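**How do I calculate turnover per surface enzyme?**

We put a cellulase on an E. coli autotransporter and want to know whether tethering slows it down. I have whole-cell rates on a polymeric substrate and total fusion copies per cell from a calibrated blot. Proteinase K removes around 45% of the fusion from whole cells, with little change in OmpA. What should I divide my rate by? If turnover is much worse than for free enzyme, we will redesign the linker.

**Best answer:** Most people would multiply total copies by 0.45 and divide the rate by that. However, nearly all of that denominator could be internal enzyme. Hard-to-export cargo can make the outer membrane permeable to proteinase K, and soluble periplasmic proteins can then fall by almost half with hardly any effect on OmpA. Overcounting surface copies would make turnover look poor and send you after the linker when the trouble is export.

Your denominator is undetermined until you compare fusion loss with that of a soluble periplasmic protein in the same cells.

1. Split replicate induced cultures into mock and digested aliquots. Start with 100 µg/ml proteinase K at 37 °C for 30 minutes, and stop with PMSF.
2. Blot every aliquot for cellulase, OmpA and SurA. SurA from empty-vector cells will not do, because those cells lack the source of the damage.
3. Work out the surviving fractions, digested over mock, for fusion (F) and SurA (S).
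4. If the two are indistinguishable, you have not demonstrated exposure and cannot calculate surface turnover.
5. If F lies clearly below S, estimate surface copies as total copies × (1 − F/S), and divide your per-cell rate by that.
6. If S is low, stay qualitative and repeat with less inducer, or digest for 60 minutes on ice.
7. Verify the location by immunostaining unpermeabilized cells beside displayed and periplasmic controls, remembering that a buried epitope can give a negative. Check by phase contrast for elongation, which signals stress.

The correction has not been validated, and it assumes that internal cellulase and SurA are lost equally, so do not redesign over a modest difference. Also check that your cellulase is digestible, since resistance would undercount surface copies, and assay the medium for released enzyme that could contribute to your rate.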